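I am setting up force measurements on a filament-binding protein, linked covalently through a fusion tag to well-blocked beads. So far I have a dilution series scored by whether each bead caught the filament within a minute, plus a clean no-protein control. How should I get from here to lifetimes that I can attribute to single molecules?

Change your scoring first, so that a bead needs at least two separate loaded events to be active. Even well-blocked beads can catch once and never again, probably because force removes an adsorbed molecule. Counting them overstates activity and may add falsely short lifetimes.

1. Make a parallel batch omitting only the coupling ligand, and give it the full fusion protein. Your present control contains none to adsorb. The repeat rule rests on qualitative controls with one protein, so check that this batch almost never passes. Otherwise, improve washing or demand more events.
2. Measure the event rate k on repeating beads and search for about 6/k, verifying filament contact. This misses under 2% of real molecules.
3. Dilute until about a tenth of all tested beads are active. Single-event beads stay in the denominator and are reported separately.
4. Gather tens of events per active bead, and take lifetimes only from those that always release in one step.

Finally, confirm that activity increases with concentration and that lifetimes agree across beads.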